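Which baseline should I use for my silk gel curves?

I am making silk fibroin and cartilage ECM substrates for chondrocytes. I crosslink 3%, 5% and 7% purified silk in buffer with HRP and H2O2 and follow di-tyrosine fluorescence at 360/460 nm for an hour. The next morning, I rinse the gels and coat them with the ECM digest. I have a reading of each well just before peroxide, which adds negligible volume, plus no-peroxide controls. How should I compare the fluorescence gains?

Best answer: Subtract each well's own pre-peroxide reading. Calculate S(t) = F(t) − F(0), average the replicates at each silk concentration, and compare the rises and plateaus with their spread. Look over your no-peroxide controls for drift as you normally would.

The answer would be longer if digested ECM were in the wells during the reaction. Its background fluorescence can fall for roughly ten minutes once HRP and peroxide are both present, and neither a starting reading nor a peroxide-free control captures that loss. Such experiments need ECM-only wells with both reagents, zeroed at the bottom of their dip.

Your ECM goes on the following morning, after the last reading. The wells you measured held only silk, buffer and reagents, so there was no ECM background to lose. You need no extra wells and no shifted zero, and the negligible peroxide volume makes your existing F(0) suitable.

Report the curves as di-tyrosine fluorescence gain, and confirm separately that each formulation has set before you coat it.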